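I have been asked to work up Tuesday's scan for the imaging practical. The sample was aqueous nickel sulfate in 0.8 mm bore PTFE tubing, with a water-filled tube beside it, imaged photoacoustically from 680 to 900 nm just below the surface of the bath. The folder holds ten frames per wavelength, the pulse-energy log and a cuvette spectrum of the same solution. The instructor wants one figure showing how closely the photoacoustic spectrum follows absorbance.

My first question is whether the tube and the cuvette held the same absorber in the same state. That can fail with aqueous indocyanine green, which adsorbs to PTFE and appears to aggregate, producing a ring in the image and a redder spectrum. This tube held nickel sulfate, though. It is a stable salt that stays in solution, so I have no reason to expect a wall layer with its own spectrum. The ordinary analysis will do, using the files I already have.

1. I will divide each frame by its logged pulse energy, after making sure that the acquisition software has not already done so. Laser output varies with wavelength and would otherwise shape the curve.
2. I will average the ten corrected frames at each wavelength, keeping their spread for error bars.
3. On a cross-section with strong signal, I will outline the whole nickel tube and place an equal outline over the water tube. Both outlines will stay fixed across wavelengths.
4. I will subtract the water mean from the nickel mean. In terms of raw means M and pulse energy E, each frame contributes S(λ) = [M_nickel(λ) − M_water(λ)] / E(λ).
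5. I will read the cuvette absorbance at the scanned wavelengths and divide each curve by its own maximum, since their units differ and only shape matters here.
6. I will overlay the curves and plot their difference underneath.

I expect them to follow each other, with more relative scatter where nickel absorbs weakly. If there is a systematic gap, I will read it as a measurement issue and look at the energy meter, the wavelength setting and light absorption in the bath. The caption will give the tube size, the blank subtraction and the normalization, and then the figure can go to the instructor.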